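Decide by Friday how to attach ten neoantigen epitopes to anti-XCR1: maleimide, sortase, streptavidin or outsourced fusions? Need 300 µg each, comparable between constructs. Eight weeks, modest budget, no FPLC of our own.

I'd use maleimide, assuming your antibody has no sortase tag. Order peptides now with an N-terminal maleimide and a common soluble, cleavable spacer, since synthesis may take four weeks. Flag any containing cysteine, which need different chemistry. Consider including native flanks, since some minimal epitopes can bind dendritic cells themselves and blur targeting.

Reduce about 6 mg of antibody in one batch with 2 to 3 equivalents of TCEP, split it, and add 6 to 8 equivalents of peptide. Clean up by spin desalting and dialysis, then compare loading by mass spectrometry at a core. Pilot your most hydrophobic peptide first, and check XCR1 binding and endotoxin. Test each conjugate on XCR1-negative dendritic cells too. If they stain and free peptide blocks it, lengthen that peptide.

Sortase gives more uniform loading and wins if you already have tagged antibody. Streptavidin suits an in vitro screen but is immunogenic, while ten outsourced fusions would probably strain both budget and deadline.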